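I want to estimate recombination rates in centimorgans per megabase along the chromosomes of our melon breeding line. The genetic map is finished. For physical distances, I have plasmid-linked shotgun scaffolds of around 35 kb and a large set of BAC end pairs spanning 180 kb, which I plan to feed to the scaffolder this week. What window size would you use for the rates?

Choose windows after securing the megabases. Inserts five times your scaffold length leap over adjacent pieces, producing interwoven chains that exaggerate physical length and depress your rates. Abundant pairs will not reliably prevent this.

First download an independent assembly of a close, collinear melon, even an unfinished one. Align it, and link your scaffolds wherever unique anchors put them in succession on one of its scaffolds, requiring two pieces of evidence. Adopt the layout without importing bases. Add the BACs afterward, and check total span against genome size before calculating rates. Borrowed gap lengths remain approximate.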